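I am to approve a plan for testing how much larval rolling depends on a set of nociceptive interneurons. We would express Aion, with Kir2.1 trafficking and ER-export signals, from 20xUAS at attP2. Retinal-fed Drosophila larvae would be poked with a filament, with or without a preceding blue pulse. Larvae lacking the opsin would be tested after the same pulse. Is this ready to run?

Blue light might itself change behavior, but the illuminated larvae without opsin cover that worry.

I am less easy about treating a cell packed with an engineered protein as normal until we throw the switch. An abundant tool can disturb its host while nominally off, and then part of the effect is spent before measurement begins.

Here twenty UAS copies drive a channel built to reach the membrane efficiently. With Aion in these neurons, that can impair behavior before illumination, perhaps through dark leak or protein overload. Light could still reduce rolling significantly, so we would be satisfied while underestimating the neurons' contribution.

I will ask for 5xUAS, in pUAST-attB, which is enough for Aion to silence these cells. That choice is specific to the protein, and for KCR1 I would start with its validated 20xUAS lines. Our first test will compare unlit, retinal-fed larvae carrying driver and opsin with driver-only and effector-only controls. If they differ, I will exclude stray light, close the channels with 595 nm light and retest. If the deficit stays, I will lower expression.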